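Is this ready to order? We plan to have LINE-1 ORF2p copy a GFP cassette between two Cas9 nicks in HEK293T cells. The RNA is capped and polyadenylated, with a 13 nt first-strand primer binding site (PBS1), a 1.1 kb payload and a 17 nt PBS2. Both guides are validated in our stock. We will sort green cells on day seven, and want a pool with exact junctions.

Best answer: Poor nicking is the usual fear, but your validated guides cover that.

I would question your reliance on a short match to position an enzyme that has preferences of its own. If it favours another site and accepts imperfect pairing, it can start there despite the perfect match nearby.

ORF2p favours poly(A) and extends mismatched primers, so the genomic flap apparently primes on the tail, adding unwanted sequence. Those cells still glow, and your pool would look more exact than it is.

The first-strand junction is the vulnerable one. With your lengths, expect only about half its reads to be clean, even with PBS2 above 95%. Order both sites at about 30 nt, which can bring PBS1 to roughly 80% at similar efficiency. Don't stretch to 50 nt, where efficiency falls. These figures rest on little data, so sequence each junction separately before using the pool.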